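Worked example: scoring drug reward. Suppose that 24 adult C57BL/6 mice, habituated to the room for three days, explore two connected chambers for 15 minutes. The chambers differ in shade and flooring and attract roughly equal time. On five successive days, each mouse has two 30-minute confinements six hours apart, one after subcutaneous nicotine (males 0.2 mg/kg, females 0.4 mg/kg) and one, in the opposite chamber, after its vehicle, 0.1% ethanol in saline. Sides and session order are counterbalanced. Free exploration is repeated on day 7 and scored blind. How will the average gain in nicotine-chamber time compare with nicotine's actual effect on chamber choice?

The average gain should match nicotine's actual effect on chamber choice, within the sampling error of 24 mice.

Ten injections and confinements separate baseline from test, so could the procedure itself shift preference? To bias the mean, it would have to favour or penalize the nicotine chamber consistently. Yet each chamber is paired with five injections of the same vehicle, the same handling and 150 minutes of confinement, so discomfort and familiarity attach to both alike. If handling makes the mice favour the darker chamber, that raises the score in the half given nicotine there and lowers it in the other half. Counterbalancing session order does the same for time of day.

The chambers also start out about equally attractive, so there is no initial aversion whose fading could pass for reward. Nicotine's half-life in mice is a matter of minutes, so it has cleared before a vehicle session six hours later.

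Subtract each mouse's baseline time in its nicotine chamber from its day 7 time, and report the mean and confidence interval as nicotine's conditioned effect at these doses.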